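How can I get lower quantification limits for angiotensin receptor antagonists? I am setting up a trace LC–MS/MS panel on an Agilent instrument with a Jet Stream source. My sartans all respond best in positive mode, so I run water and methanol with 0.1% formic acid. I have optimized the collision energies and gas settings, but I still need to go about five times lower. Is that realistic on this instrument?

Formic acid is the standard choice for positive ions, but here it can cost about 90% of your signal. Replace it with 1 mM ammonium fluoride, which can lift the [M+H]+ response of most sartans roughly tenfold. That could cover your shortfall. Support for this figure is limited, so run a 5 ng/mL standard repeatedly in both eluents, flushing between them and allowing for retention shifts. Compare mean areas and the weaker transition's signal-to-noise. Do not extend the expectation to all acids, because phenoxy herbicides and perfluorinated acids in negative mode change comparatively little.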